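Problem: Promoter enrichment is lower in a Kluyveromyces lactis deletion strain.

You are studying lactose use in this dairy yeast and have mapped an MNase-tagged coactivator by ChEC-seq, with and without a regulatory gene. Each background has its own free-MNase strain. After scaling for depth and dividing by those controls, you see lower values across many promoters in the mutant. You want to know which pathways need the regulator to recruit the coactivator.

Possible cause: The denominator has risen. Deleting a regulator can increase expression of free MNase or make chromatin easier to cut, and depth scaling may not remove the effect. A k-fold rise confined to the control takes log2(k) off the log2 enrichment even when binding is intact.

Diagnosis: Run westerns for the fusion and free enzyme in both backgrounds, and superimpose the scaled control tracks. A difference in either calls for an internal reference.

Remedy: Use each gene's transcription end site (TES), which shares the promoter's enzyme dose and digestion. First confirm that these sites are accessible in your species. Do not proceed if the coactivator binds them or the deletion selectively changes their accessibility.

1. Total the signal over the 500 bp upstream of each transcription start, according to strand (U).
2. Total the 500 bp centered on the same gene's TES in the same library (T).
3. Express both as counts per million and average concordant replicates. Exclude genes whose T is too low for reproducible ratios.
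4. Compute E = log2(U/T) per strain, followed by D = E(mutant) − E(wild type).
5. Display E for free MNase as a separate negative control. Dividing by it or subtracting it would bring its changes back into your answer.
6. Compare E between genotypes for pathways chosen beforehand, using a Wilcoxon rank-sum test.
7. Repeat after removing TES windows that overlap an adjacent gene's bound upstream region.

Verification: Look for low, matching control scores and a clearly higher wild-type fusion score. A control that shifts as far as the fusion prevents any conclusion about binding.

Limits: The score is enrichment over background, and it can overlook slight changes or loss of a weakly cutting fusion. A drop remains ambiguous if fusion abundance also fell. Support is limited and comes from Saccharomyces, so avoid single-gene calls and verify key pathways by ChIP.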